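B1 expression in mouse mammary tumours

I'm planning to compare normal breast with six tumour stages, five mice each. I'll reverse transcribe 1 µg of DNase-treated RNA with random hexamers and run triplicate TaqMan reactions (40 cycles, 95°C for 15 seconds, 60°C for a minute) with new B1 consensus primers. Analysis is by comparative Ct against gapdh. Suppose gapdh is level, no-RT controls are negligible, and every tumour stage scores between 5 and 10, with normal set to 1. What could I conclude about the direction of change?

With gapdh level, scores of 5 to 10 mean that B1 crosses threshold about 2.3 to 3.3 cycles earlier in tumours. Your new primers may not double the product each cycle, but that changes the size of the difference without changing its sign. At 1.8-fold per cycle, the true increase would be roughly 4 to 7, and even at 1.6 it would be about 3 to 5. Erasing it would require a tissue-specific difference, such as strong inhibition in normal samples that somehow spared gapdh, which is unlikely.

B1 is also very abundant, so it may amplify early enough to disturb baseline fitting. A cDNA dilution series would check both this and efficiency. The roughly half a million genomic copies would be a concern, but your negligible no-RT signal rules out meaningful DNA carryover.

You could conclude that B1-containing RNA is higher at every tumour stage than in normal breast, relative to gapdh. Treat the exact fold changes as approximate until efficiency is measured. Because random hexamers also copy B1 elements embedded in longer transcripts, the result does not specifically show increased polymerase III transcription of B1.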